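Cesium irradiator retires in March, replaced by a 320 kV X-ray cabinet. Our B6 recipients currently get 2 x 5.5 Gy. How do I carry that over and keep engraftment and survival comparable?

I'd start at 2 x 5 Gy at your usual interval, since X-rays are generally more biologically effective than cesium. Run at 320 kV with a Thoraeus or comparable copper-containing filter, because aluminum alone leaves soft radiation that increases skin injury.

Have a physicist measure dose in a mouse phantom inside your loaded holder, then fix the shelf height, filter and loading.

Before March, compare 2 x 4.5, 5 and 5.5 Gy against cesium, using five to eight age- and sex-matched mice per group and the same congenic marrow. Follow weight and survival for 30 days, and blood chimerism at 4, 8 and 16 weeks. Choose the lowest dose matching cesium, scoring T cells separately because they reveal underdosing first. Submit the animal protocol amendment now.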